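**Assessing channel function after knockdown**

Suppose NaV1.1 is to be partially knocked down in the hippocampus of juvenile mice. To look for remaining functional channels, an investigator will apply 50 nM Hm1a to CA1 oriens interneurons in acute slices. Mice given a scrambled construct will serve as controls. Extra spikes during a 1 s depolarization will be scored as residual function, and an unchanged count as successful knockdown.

The telling detail is that success is defined by an unchanged count. Even normal oriens interneurons at this age can keep much the same step rate in Hm1a, so a failed knockdown could pass this test.

Two other measurements do register the peptide in normal cells. A synaptic input that triggers spikes on half the trials comes to do so on about four-fifths, and threshold moves a few millivolts negative.

For the first, leave inhibition unblocked and titrate Schaffer collateral shocks to four to six spikes in ten, at 1 Hz. Reuse that exact strength in Hm1a, following the fiber volley and field EPSP throughout. For the second, apply just-sufficient 10 ms somatic pulses and note the voltage at which the slope reaches 10 mV/ms.

Both are needed, because a negative synaptic result can also mislead. Pyramidal cells carrying Scn1a A1783V give one despite a threshold shift. Neither measure is a calibrated count of channels, and their behavior after knockdown needs checking.

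The investigator should interpret the knockdown group only after these assays separate Hm1a from time-matched vehicle in the scrambled controls.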